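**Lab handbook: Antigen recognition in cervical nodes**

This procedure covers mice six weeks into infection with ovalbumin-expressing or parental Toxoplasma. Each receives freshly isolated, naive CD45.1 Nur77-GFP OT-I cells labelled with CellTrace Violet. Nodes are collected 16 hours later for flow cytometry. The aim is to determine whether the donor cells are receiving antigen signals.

1. Use GFP as the readout. It can mislead in expanded cells left for a week, but these naive cells have no culture history and little time to lose signal.
2. Gate live CD45.1 CD8 cells, so that host cells do not dilute the measurement.
3. Set the GFP threshold on donors from parental-infected mice, which accounts for background induction.
4. Compare GFP-positive percentages between infections. A reproducible increase with ovalbumin indicates recognition.
5. Leave dye dilution out of the decision, because naive cells will not have divided by 16 hours.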